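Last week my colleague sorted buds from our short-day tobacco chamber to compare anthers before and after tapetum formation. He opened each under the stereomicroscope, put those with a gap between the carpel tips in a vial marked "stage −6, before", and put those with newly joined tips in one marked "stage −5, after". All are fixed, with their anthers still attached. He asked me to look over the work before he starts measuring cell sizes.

The essential step is to examine each bud's anthers directly and score them independently of its carpels. The "before" vial probably includes buds that already have an inner tapetum, which forms around two days ahead of carpel fusion on short days. The table makes the two features look consecutive, but slow closure lets them overlap. As sorted, his comparison could largely miss the onset he cares about.

The material can be rescued. He should number and section the buds, noting inner tapetum, outer tapetum, pistil length and fusion for each. Pistils below 3 mm should be measured in the sections, and joined-looking tips with separate epidermises should be recorded as unfused.

Next he should order the buds by pistil length and regroup them as having no tapetum, inner only, or both, keeping those that disagree with their vial labels. If the first group is empty, he needs younger buds. Support for the two-day figure is limited to one cultivar, so this ordered series should determine the sizes he harvests next.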